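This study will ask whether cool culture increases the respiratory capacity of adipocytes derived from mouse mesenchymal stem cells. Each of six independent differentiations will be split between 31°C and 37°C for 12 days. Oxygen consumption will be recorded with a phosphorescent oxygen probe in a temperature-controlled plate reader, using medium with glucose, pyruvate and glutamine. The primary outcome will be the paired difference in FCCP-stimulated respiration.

Both halves of every differentiation will be assayed at 31°C and, in sister wells, at 37°C. A 37°C reading alone would miss the higher maximum that these cells show over controls at 31°C once adapted.

The probe will be calibrated at each temperature, and FCCP will be titrated for each group at each temperature. Maximum will be defined as the peak FCCP rate minus the rate with rotenone and antimycin. We will calculate adapted minus control separately for each assay temperature and report both differences with their temperatures, without pooling them.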